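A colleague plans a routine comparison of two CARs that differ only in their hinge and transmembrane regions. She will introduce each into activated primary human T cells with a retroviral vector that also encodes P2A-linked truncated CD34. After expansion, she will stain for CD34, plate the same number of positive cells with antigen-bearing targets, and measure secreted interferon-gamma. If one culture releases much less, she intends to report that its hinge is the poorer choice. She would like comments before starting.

The plan needs one addition, which is a look at the CAR protein from each construct before the cultures are equalized. As written, it assumes that a CD34-positive cell contains about as much receptor in one culture as in the other.

That assumption fails for one peptide-binder CAR in this very system. With a CD8 hinge and transmembrane domain and the P2A-CD34 cassette, it is poorly expressed and gives no significant interferon-gamma response, even with most cells staining for CD34. Without the cassette it is expressed and responds. Its CD28 counterpart functions with or without the cassette, so neither the hinge nor the cassette is unusable in itself. Her procedure would find two well-transduced cultures and blame the hinge for missing protein. This is known for a single construct, and its frequency elsewhere is not established, but CD34 staining would give her no warning of it.

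A western blot is a workable check. She should take cultures with similar CD34-positive fractions, made with the actual marked vectors, and lyse five million cells from each and from an untransduced control. Earlier results with an unmarked version or a sibling receptor are no substitute. She should then run equal amounts of protein on one gel and probe with anti-CD3ζ at 0.2 µg/mL, with GAPDH as the loading control. The untransduced lane locates the cells' own CD3ζ, and the CAR migrates above it.

Comparable CAR bands justify normalizing on CD34. A missing or much weaker band means that the marker overstates that construct's expression, and its low response should not be held against the design. In that event she should move both receptors to vectors without the marker cassette, confirm the protein, and compare them there, so that the cassette does not differ between the groups.

I recommend going ahead, with the blot placed before the coculture.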